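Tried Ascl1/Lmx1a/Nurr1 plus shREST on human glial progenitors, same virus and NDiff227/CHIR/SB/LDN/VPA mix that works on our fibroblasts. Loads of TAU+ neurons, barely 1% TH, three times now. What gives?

My best bet is the medium. CHIR helps fibroblasts but lowers TH yield in glial progenitors, even with brief exposure, while TAU looks fine. NDiff227 also suits them poorly. On day 3, switch to Neurobasal/B27 without CHIR, SB, LDN or VPA, keeping doxycycline and trophic factors. Expect more dividing glia.

Your line may differ, so cross both bases with full cocktail, no CHIR and no cocktail, with fibroblasts in their usual medium as the positive control. At day 14, count TH per well and per TAU+ neuron. Include untransduced wells, as progenitor preparations can produce neurons spontaneously. If those are full of neurons, sort your starting cells for CD140a.

If TH stays low:

- Costain for Nurr1 and Lmx1a around day 5, since delivery and promoter activity differ between cell types. If either is sparse, double that vector relative to Ascl1.
- Keep sister wells to week 6 with GDNF, BDNF and db-cAMP, because TH can lag behind TAU.
- Add FOXA2 at the same MOI as the other factors, then try LMX1B and OTX2.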